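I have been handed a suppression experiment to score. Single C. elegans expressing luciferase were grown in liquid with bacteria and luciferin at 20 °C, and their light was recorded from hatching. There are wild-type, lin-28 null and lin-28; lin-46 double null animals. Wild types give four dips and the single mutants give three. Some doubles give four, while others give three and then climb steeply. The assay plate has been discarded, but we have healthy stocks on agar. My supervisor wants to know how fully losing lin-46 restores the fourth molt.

The climb begins where the fourth dip ought to be. A dip appears because a molting worm stops swallowing luciferin, and a rise in its place can mark a molt in which the pharyngeal cuticle fails to shed. Vulval bursting also raises the signal, but I would expect that after the final molt. If I write "burst," I may blame the wrong tissue and record living worms as dead. If I write "three molts," I may miss the very suppression I am testing.

I will first sort the traces into normal dips, clean cessation, rises replacing a dip, rises after a completed dip, and incomplete dips, which may also be aberrant molts. I will number events within each trace, since a slow mutant's third molt can nearly coincide with the wild-type fourth.

Then I need a new run. Our stocks cannot settle this, because the double mutant looks normal on agar. I will stop recording after the rises appear, recover worms from their wells, and keep each matched to its trace. Doubles with four ordinary dips will be my controls.

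Under differential interference contrast, I will look at the head for old cuticle still attached through the mouth plug, or a partly torn-out pharynx. I will also check the vulva for extruded tissue. Retained late-stage embryos would argue against immediate death, but would not prove a vulval defect, since starving worms hold their eggs.

I will tabulate completed and attempted molts separately and state the culture conditions. Three dips plus confirmed shedding failure means four attempted and three completed, which is partial suppression. Any worm that really burst gives only a minimum count. For those, I can block vulva formation with cdk-1 RNAi, beside an empty-vector control, and look for further molts.

The cause of the extra light is unknown, and its link to shedding rests on endpoint microscopy, so my labels stay provisional until I have seen the heads.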